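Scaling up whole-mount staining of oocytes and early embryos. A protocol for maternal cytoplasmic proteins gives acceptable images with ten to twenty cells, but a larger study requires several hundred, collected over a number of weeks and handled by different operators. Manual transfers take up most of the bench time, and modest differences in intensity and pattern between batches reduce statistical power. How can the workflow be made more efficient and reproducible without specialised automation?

The biggest gain comes from moving cells in mesh-bottomed baskets through a pre-filled 24-well plate, so individual pipetting is needed only for loading and mounting. Use commercial inserts or cut-down tubes fitted with roughly 40 µm nylon mesh, holding 20 to 30 cells in about 500 µl. Include 0.1% PVA to prevent sticking, keep zonae on where possible, and never let the mesh dry. Pilot this against the current method to check recovery and background. If antibody is scarce, do that step in humidified Terasaki plates at about 10 µl per well.

For reproducibility, control collection and fixation most tightly, because maternal protein patterns can depend on both. Specify the time from collection to fixation, then the duration, temperature and volume of every step. Keep the working conditions, typically 4% PFA for 20 to 30 minutes, 0.5% Triton for 20 minutes, an hour's block and three 10 minute washes. Primary overnight at 4 °C suits many targets, but stain cytoplasmic lattice proteins such as PADI6 and MATER on the day of fixation, for one hour at room temperature. In mouse cells, an overnight wait in primary, or in buffer beforehand, can give them a false cortical ring. This varies between labs, so check both incubations on a split sample. Use single lots of fixative and antibodies in single-use aliquots, and have operators process a split sample before starting.

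I would stain in regular batches at a constant interval after fixation, placing any overnight pause after the primary for lattice proteins. Banking fixed cells for a few large runs saves more labour, but storage can alter both intensity and pattern. First compare cells fixed and stained in one day with some stored for the longest intended period at 4 °C in PBS/PVA with 0.02% azide, for each antibody.

Put every experimental group in every batch, so that treatment is never confounded with day or operator, and include a standard reference group and a no-primary control. Mount with spacers, image at a fixed depth with identical settings, and measure coded images with one Fiji macro.

Analyse with batch as a blocking factor and donor or collection as the biological replicate. More independent collections usually add more power than more cells per collection. Set acceptance limits for the reference group beforehand, so failed runs are identified objectively.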